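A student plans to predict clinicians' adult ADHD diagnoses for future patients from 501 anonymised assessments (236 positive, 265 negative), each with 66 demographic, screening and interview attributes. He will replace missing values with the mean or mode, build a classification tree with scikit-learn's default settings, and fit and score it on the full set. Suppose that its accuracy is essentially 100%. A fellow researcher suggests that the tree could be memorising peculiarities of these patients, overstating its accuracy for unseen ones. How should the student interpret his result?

Consider what happens to one patient's record. Its gaps are filled with means or modes, and it enters the tree with its diagnosis attached. At each branch, that diagnosis helps choose the split. By default, scikit-learn sets no depth limit and allows leaves containing one patient, so an atypical record keeps being separated on incidental details until it sits only with others sharing its label. At scoring, the same record returns unchanged and follows the path built around it. It is no longer in the state of interest, that of a patient the model has never met.

Memorisation is therefore large enough to account for the entire result. With 66 attributes, virtually all 501 records will be distinguishable, and the tree need only fail when identical records carry different diagnoses. It would score essentially 100% even with the diagnoses shuffled. Screening and interview items probably do carry real information, since clinicians use them, but this score cannot show how much. Imputing from the full set also leaks information, although that is minor by comparison because it does not use the diagnoses.

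The fellow researcher is right, and the student should read the result only as showing that the tree fits its training data. Accuracy on future patients will very likely be lower, by an amount that must be measured. He should use stratified cross-validation, fitting the imputation within each training fold and tuning depth or pruning in an inner loop. Held-out accuracy, sensitivity and specificity should be reported against the 53% accuracy of always predicting no ADHD (265 of 501), ideally followed by a test on later patients.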